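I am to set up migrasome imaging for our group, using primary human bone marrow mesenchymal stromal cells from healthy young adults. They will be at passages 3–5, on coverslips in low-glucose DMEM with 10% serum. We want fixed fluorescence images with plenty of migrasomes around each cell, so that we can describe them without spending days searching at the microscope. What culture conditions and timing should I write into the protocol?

I should coat the glass with poly-L-lysine (PLL) at 5 µg/cm² and fix at about 24 hours. My instinct would be fibronectin, since migrasomes grow on fibres behind crawling cells. But MSCs also make them when a stationary cell draws in its edge, and at 24 hours PLL gives more per cell than fibronectin, laminins, collagen IV or bare glass. A firmer grip on the fibres might be the reason, though that is only a guess.

I will stain with fluorescent wheat germ agglutinin and look for swellings along the fibres, at forks and at tips. TSPAN4 staining will confirm their identity, with the same cells on fibronectin at 5 µg/cm² as my positive control.

Is PLL sure to work for me? No, although my cells, medium and glass match the conditions where the advantage holds, so I expect it to. I will count lectin-stained migrasomes on at least 50 cells per coating and repeat in an independent culture. PLL goes into the protocol, and I will return to fibronectin only if PLL fails to give the higher count.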